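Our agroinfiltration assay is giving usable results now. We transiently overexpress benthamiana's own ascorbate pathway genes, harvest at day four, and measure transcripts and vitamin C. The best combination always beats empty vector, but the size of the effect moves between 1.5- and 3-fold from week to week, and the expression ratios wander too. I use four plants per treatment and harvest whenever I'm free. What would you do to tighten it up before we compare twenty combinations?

I'd fix the harvest time first, then compare treatments within leaves. Ascorbate and several of its pathway transcripts follow light and time of day, so harvesting whenever you're free could move both measurements. Infiltrate at a set time and harvest 96 hours later, say four hours after lights on, freezing straight into liquid nitrogen.

Leaf and plant differences are the next likely source. Use plants of one age, around four to five weeks, and the same two expanded leaves on each, with even watering and randomised shelf positions. Infiltrate one half of each leaf with the test mix and the other with empty vector, then punch equal numbers of discs, avoiding the midrib. Grind each sample once and split the powder for RNA and vitamin C.

Standardise the inoculum too. Use fresh cultures in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone, rested for two to three hours. Hold each strain at an OD600 of about 0.2, include p19 throughout, and top up with empty vector so that total OD is identical in every mix.

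Extract in cold 5% metaphosphoric acid and measure total ascorbate after reduction with TCEP or DTT, so that oxidation during handling matters less. For qPCR, use DNase and two references such as PP2A and F-box. Your ratios divide by a native transcript that itself fluctuates, so transgene-specific primers, normalised directly to the references, should be steadier.

Before scaling up, run your best combination against empty vector on six plants in each of three weeks, and use that scatter to set replication. For the screen, I'd start with all twenty on two or three plants each per week, repeated over three weeks, always including your current best as a benchmark. Analyse log ratios with week as a block and plant as the replicate, then retest the top four with more plants. Some weekly drift will remain, but it matters little if the ranking holds.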